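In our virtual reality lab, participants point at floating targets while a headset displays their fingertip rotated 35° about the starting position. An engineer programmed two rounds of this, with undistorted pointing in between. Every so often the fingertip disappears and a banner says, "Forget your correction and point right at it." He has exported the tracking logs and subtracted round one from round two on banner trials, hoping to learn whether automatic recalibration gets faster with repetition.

His subtraction mixes recalibration with deliberate correction. Whenever people fail to obey the banner fully, some fraction λ of their strategy remains, giving Δprobe ≈ Δimplicit + λ × Δaim. Strategy comes back quickly in round two, so the difference can be positive even if recalibration has weakened. I recommend reprogramming the task as follows.

1. Remove the banners, which matters most. If strategies must be allowed, have people indicate their aim before every movement while always trying to hit the target, and subtract that aim from hand angle. Keep reporting identical across rounds, since it can encourage aiming.

2. For a cleaner measure, lock the displayed fingertip to a path 15° off target for 80–100 four-target cycles per round. Explain that they cannot steer it and should point straight regardless. Check that reaction times stay steady and that they deny re-aiming.

3. Close each round with about ten cycles of direct pointing without feedback. With the locked path, these aftereffects should approach late-learning levels. Equalize the preceding pauses, including headset adjustments, because roughly a quarter of adaptation fades within a minute.

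4. Wash out completely. After a rotation, give at least as many undistorted cycles as learning cycles. After a locked path, reverse it until median hand angle remains within 5° of the target for six cycles, then give thirty or more undistorted cycles. Look for rebound after one-minute breaks.

5. Add a group that first adapts after equal undistorted practice. That feedback alone can suppress adaptation by a few degrees, so a smaller second round needs this reference.

6. Choose windows beforehand, such as cycles 3–7 and the last ten. Use two-sided tests, and compare full curves by cluster permutation. Early differences are less certain and require more participants.

A locked path captures only recalibration, and tasks differ, so he should compare both versions before generalizing.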